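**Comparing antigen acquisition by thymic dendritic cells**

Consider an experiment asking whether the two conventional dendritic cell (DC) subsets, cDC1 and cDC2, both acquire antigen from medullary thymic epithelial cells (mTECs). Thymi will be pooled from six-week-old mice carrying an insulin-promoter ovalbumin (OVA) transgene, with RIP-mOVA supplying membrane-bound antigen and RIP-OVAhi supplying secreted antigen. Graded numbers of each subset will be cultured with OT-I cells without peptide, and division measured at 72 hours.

Survey Ova transcripts in sorted cells from each line before interpreting any presentation as transfer.

1. Sort cDC1, cDC2, mature MHC-II-high mTECs and any other population whose presentation you intend to interpret.
2. Perform ordinary Ova RT-qPCR on each, alongside no-reverse-transcriptase reactions and nontransgenic samples. Measure an epithelial transcript, such as Epcam, to detect mTECs carried into the DC fractions.
3. If the negative controls are clean and mature mTECs alone are positive, proceed to coculture. Strand testing is not needed.
4. If a DC fraction has more signal than carryover accounts for, try strand-specific RT-qPCR for both sense and antisense RNA, including a reverse transcription with no primer. Use in situ hybridization with cell markers to see which cells contain sense Ova. These follow-up tests have yet to be shown to resolve the RIP-mOVA signal.

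The initial survey matters most, because the lines look alike in coculture. Mature mTECs, cDC1 and cDC2 from either one stimulate OT-I cells. Yet RT-qPCR detects Ova only in mature mTECs in RIP-OVAhi, and in multiple medullary antigen-presenting subsets in RIP-mOVA. How far that broad pattern carries over to other colonies or primer pairs is uncertain, so test your own.

Why can the same proliferation support transfer in one line and fail to show it in the other? A T cell recognizes peptide on MHC regardless of which cell made the protein. Transfer follows only when the presenting cell is excluded as the maker. The broad RIP-mOVA signal could be antisense RNA, which encodes no OVA, but ordinary RT-qPCR reads both strands together. Sense Ova appears in sparse medullary cells in tissue sections, which fits mature mTECs without ruling out DCs.

When a subset presents OVA and has no detectable transcript, conclude that it acquired the antigen, leaving the source to be shown separately. When it carries transcript, withhold that conclusion until sense expression is excluded, or restrict the comparison to RIP-OVAhi and secreted antigen.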